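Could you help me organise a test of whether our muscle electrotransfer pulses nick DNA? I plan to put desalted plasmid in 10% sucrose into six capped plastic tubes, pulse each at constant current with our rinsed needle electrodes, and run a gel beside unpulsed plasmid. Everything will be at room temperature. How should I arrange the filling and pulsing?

A poorly conducting carrier at fixed current raises the question of whether its starting condition will last until it is needed. A local difference decays when its surroundings can exchange material with it.

That matters in living mouse muscle, probably because ions move into the sucrose while the fluid disperses. Around 40% of the conductance drop goes within a minute and all within five, so you must pulse immediately there or lose field strength and expression.

Your solution, however, sits in plastic. It has no salty tissue around it and nowhere to drain, so a few minutes will make no appreciable difference. Fill all the tubes together, pulse them in any convenient order, and run your gel.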